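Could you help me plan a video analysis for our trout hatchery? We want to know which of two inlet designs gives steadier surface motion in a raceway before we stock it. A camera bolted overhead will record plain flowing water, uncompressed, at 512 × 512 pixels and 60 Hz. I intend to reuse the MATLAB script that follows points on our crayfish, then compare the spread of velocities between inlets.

Change three PointTracker settings before reusing that script. A 31 × 31 window with three pyramid levels suits crayfish, but in practice it makes large false jumps on bare water. Those could make a steady inlet look erratic.

Set BlockSize to [129 129] and NumPyramidLevels to 1. The script will take longer, and you will get fewer jumps. Then raise MaxBidirectionalError, the forward-backward tolerance, to 8 pixels, because the 0.25 appropriate for animals would throw out most of your tracks. Eight does the job without being an established optimum, and the extra tolerance adds nothing to accuracy.

Pick minimum-eigenvalue features on many frames, follow each for 32 frames in both time directions, and subtract successive positions to get velocities. These describe movement in the image, which need not equal the current the trout will feel.

Dropping incomplete or filtered tracks may alter the very spread you are comparing, so state your rules for keeping them. Run both inlets with the new settings and identical rules, and compare their spreads on that basis.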